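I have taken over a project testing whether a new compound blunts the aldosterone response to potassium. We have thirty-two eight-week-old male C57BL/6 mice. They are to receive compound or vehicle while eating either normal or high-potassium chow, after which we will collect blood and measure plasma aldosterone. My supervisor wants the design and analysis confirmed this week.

Males and potassium make me pause briefly. Sex becomes a problem when mouse adrenals are cut up and stimulated outside the body. There, going from 3 to 5 mM K+ for 90 minutes roughly doubles Cyp11b2 mRNA in females but, on limited evidence, does nothing detectable in males. Our mice will eat the potassium with their adrenals in place, and both sexes raise aldosterone on a high-potassium diet. There should be a response to inhibit, so I'll keep these animals and the ordinary design.

1. I'll randomize the mice to the four combinations of diet and treatment, eight per group, with each group spread over several cages.
2. I'll use diets matched for sodium and give compound and vehicle on the same schedule. Recording weight and food intake will tell me whether treated mice simply eat less potassium.
3. I'll collect blood at a consistent time of day with minimal handling, alternating among groups, because daily rhythms and stress both affect aldosterone.
4. I'll assay coded samples in duplicate, balancing groups across plates. I'll also measure plasma potassium in samples free of hemolysis.
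5. I'll confirm that vehicle mice have higher aldosterone on the high-potassium diet than on normal chow.
6. I'll model log aldosterone using diet, treatment and their interaction, allowing for cage. The interaction tests whether the compound changes the fold response to potassium.
7. I'll report the fold rise under each treatment and the ratio of those rises, with its confidence interval.

If the rise is clearly smaller with compound and potassium intake is comparable, I'll conclude that it blunts the dietary response in male mice. I can tell my supervisor that we are going ahead as planned.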